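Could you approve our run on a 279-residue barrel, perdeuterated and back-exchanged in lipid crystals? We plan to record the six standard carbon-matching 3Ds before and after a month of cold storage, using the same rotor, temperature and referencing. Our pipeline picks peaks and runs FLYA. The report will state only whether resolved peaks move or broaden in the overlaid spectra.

Your pipeline does try to order a great many items using identifiers that may coincide, which tends to leave several answers equally plausible. For a barrel this large, automation may name only a quarter of the residues, probably because overlapping amides confuse the grouping of already similar carbons. Anyone needing broad assignments should budget for a 4D or nitrogen-linking pair.

For that to damage a conclusion, though, the conclusion must depend on which residue gives which peak. Yours depends on positions and widths read directly from the spectra. A peak moves by the same amount whether or not FLYA can name it, so poor coverage cannot change your report.

Go ahead as planned. Process both sets identically, overlay them, and compare the resolved peaks.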